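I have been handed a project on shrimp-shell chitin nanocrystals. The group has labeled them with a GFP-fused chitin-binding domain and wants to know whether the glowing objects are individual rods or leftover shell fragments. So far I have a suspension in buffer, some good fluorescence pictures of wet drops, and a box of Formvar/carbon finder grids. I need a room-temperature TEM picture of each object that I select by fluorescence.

Normally I would photograph a wet grid and then dry it, but drying can sweep particles into new positions and pile them together. I could end up assigning a rod's signal to a fragment. Drying before photographing would cost much of the GFP signal, so I need something that holds the particles from the start.

For cellulose nanocrystals, 1% gelatin keeps particles dispersed, fluorescent and in place without hiding them in TEM. Chitin will need its own validation, so my first grid is a test.

I will dilute to 0.002 mg/mL and add an equal mass of 2% gelatin. After 15 minutes at 45 °C and cooling to room temperature, 5 µL goes on the grid for 2 minutes. Then I will blot, promptly photograph spots in the openings with their landmarks, and let the grid dry for TEM, with no rinse or stain.

I will check that the label survives warming and that gelatin alone is dark. Above all, the same constellations must appear in both microscopes. If the rods look faint in TEM, I will blot more thoroughly.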